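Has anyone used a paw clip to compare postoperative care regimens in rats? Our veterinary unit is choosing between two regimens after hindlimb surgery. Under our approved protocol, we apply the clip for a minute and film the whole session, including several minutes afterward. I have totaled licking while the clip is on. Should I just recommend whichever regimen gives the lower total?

Not yet, because the sorer rats might be shaking the paw instead of licking it. Evidence for that switch is limited and comes from mice, so check your footage by plotting shaking against licking for each rat.

Time both behaviors during the pinch, then time licking over a fixed period after release, long enough for comfortable animals to settle. Extra shaking with lingering licking points to worse pain control, however low your original total. Favor a regimen only when responses decline without another pain behavior substituting and without sedation or weakness.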